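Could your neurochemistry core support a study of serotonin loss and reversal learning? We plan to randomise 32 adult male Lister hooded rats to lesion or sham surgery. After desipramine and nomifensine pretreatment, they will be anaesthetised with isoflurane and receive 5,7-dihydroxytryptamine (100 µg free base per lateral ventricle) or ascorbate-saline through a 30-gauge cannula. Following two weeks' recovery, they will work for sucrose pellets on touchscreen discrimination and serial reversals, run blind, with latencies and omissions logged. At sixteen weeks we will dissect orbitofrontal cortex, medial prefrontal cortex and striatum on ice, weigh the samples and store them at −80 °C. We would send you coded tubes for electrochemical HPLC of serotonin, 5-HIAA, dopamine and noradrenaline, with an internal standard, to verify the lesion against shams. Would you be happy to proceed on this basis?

My first question is whether the lesion will be selective for serotonin. The toxin can also enter catecholamine neurons through their transporters, but desipramine protects noradrenergic terminals and nomifensine protects dopaminergic ones. Measuring both transmitters will show whether that protection held. A total of 200 µg of free base is a conventional ventricular dose for adult rats, and ascorbate limits oxidation. As described, shams also receive the pretreatments, so those drugs should not confound the comparison.

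Next I wonder about the sixteen-week interval, because serotonin axons can regrow. After a substantial ventricular lesion, however, recovery tends to favour the brainstem and hypothalamus, while distant cortical and striatal targets generally remain depleted for months. Any regrowth would also make the final measurement understate the earlier loss. A clear deficit at sixteen weeks would therefore support depletion throughout testing.

Serotonin loss could alter appetite, activity or willingness to respond, any of which might resemble a reversal deficit. Latencies and omissions give you a way to detect that, and the initial discrimination helps separate general learning problems from difficulty reversing. Ventricular delivery cannot assign an effect to orbitofrontal cortex specifically, but your question concerns serotonin loss in general, so I see no mismatch.

On the analytical side, all four compounds oxidise readily at the electrode, and these rat regions provide enough tissue. Cortical dopamine is low but normally measurable. Serotonin in lesioned samples may approach the quantification limit, which would still establish a large depletion against shams. Cold dissection and storage at −80 °C limit degradation, while tissue weights and the internal standard cover normalisation and recovery. Tissue content does not measure release, but it is a suitable measure for verifying a lesion.

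I would be happy to proceed as planned. I am fairly confident that the remaining risks of incomplete depletion or catecholamine damage are small, and the measurements you have requested should reveal either one if it occurs.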